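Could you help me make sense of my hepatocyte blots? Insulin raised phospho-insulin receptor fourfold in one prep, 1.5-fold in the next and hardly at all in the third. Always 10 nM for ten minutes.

My best bet is that the preps differ in how much insulin they saw beforehand. Hepatocyte media often contain 100 nM or more, especially with ITS, which raises basal phosphorylation and downregulates the receptor. Wash three times and give them four to six hours without serum or insulin, or overnight if they tolerate it.

Next is prep quality, since harsh digestion can damage receptors and responsiveness fades in culture. Aim for viability above 85%, and keep the collagenase lot, density and time since plating constant, ideally about 24 hours. If the cells come from animals, match their age and feeding state too. Third is dephosphorylation during harvest, so lyse immediately on ice with 1 mM activated orthovanadate added fresh.

To tell these apart, rerun all three pairs on one gel for phospho-receptor, total receptor and phospho-Akt. High unstimulated signals suggest insulin carryover, while low total receptor suggests downregulation or damage. A strong Akt response with weak receptor phosphorylation hints at harvest losses, though Akt needs little active receptor. If the stimulated lanes match and basal bands are barely visible, you are just dividing by noise, so report phospho/total instead.

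Next time, run 0, 1, 10 and 100 nM in duplicate. If properly starved cells barely respond at 100 nM, work on the isolation or try a validated cryopreserved lot.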